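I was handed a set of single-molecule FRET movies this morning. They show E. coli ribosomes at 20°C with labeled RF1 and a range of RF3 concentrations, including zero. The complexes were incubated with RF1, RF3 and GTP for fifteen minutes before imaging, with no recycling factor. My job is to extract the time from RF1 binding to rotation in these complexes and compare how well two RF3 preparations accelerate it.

I should fit these intervals with the ordinary RF3 saturation model. The case that would need more is a ribosome terminating for the first time, which at 20°C can spend about 30 s in an activation step before rotating. These complexes had fifteen minutes with release factors, ample time to lose their peptides and activate. I am looking at rebinding, and rebinding is what I was asked to characterize.

So I will pool the events at each concentration and fit:

τ = (K + [RF3])/(k0·K + k3·[RF3])

The zero-RF3 movies give me k0, the unassisted rotation rate, which ought to be around 0.03 to 0.08 per second. The plateau gives 1/k3, with the RF3-bound rate k3 probably near 3 per second. K is the dissociation constant for RF3.

As always, I will make sure the dyes comfortably outlast the slowest intervals, which here are those without RF3. Then I will compare K and k3 between the preparations, with uncertainties, and label them as values for post-termination ribosomes. No added delay or new experiment is needed.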